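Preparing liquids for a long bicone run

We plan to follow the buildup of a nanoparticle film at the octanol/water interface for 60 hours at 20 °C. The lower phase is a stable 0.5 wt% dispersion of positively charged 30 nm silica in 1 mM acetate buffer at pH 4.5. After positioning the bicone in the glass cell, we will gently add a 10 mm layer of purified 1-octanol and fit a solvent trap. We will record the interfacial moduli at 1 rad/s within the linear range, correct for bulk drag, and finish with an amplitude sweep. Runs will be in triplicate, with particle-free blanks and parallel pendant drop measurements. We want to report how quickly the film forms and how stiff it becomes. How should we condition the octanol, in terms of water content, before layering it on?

Octanol and water are very unequal in their mutual solubility. Water takes up only about half a gram of octanol per litre, but octanol takes up roughly 4 to 5 percent water by weight. A dry 10 mm layer can therefore absorb the equivalent of about 0.4 mm of your lower phase. Diffusion through that depth takes on the order of days, so the uptake would continue through much of your 60-hour run.

That matters because the bicone edge is positioned at the interface once, at the beginning. As water moves into the octanol, the interface would sink, or stay pinned to the edge and form an increasingly curved meniscus. Either could change the torque. Water leaving through the interface could also carry particles toward it, so the apparent buildup rate might partly reflect dissolution.

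Your controls would not reliably separate this from film growth. The solvent trap limits evaporation but does nothing about transfer between the liquids. Triplicates would share the same drift, and a particle-free blank has no film to distort. A pendant drop would exchange water on a quite different timescale, making it a poor cross-check.

Other effects look minor. Losing 0.4 mm from a lower phase of ordinary depth barely changes the average silica or salt concentration. Octanol dissolving downward would remove only around ten or twenty micrometres of the upper layer, so there is little reason to shake your dispersion with octanol and risk making a particle-stabilized emulsion. I am confident about the scale of the water uptake, though less sure how large an error it would produce in the moduli.

I would use water-saturated octanol for the runs, blanks and pendant drops. After purification, stir it gently with an excess of your particle-free acetate buffer for a day or so, then let the phases separate. Do this at 20 °C, since a temperature change can bring water out as droplets, and draw off the octanol only once it is completely clear.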